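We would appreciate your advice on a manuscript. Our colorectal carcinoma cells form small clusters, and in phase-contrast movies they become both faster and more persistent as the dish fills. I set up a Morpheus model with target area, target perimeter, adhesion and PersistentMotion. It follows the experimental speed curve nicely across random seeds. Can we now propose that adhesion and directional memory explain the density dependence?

Submitting now could present a lattice artefact as biology. Under propulsion, crowded model cells may shed pieces and penetrate neighbours that ought to stop them, raising speed in every seed.

Your priority is to run the same density series with only ConnectivityConstraint added, which can turn the increase into a decrease. For both versions, watch individually coloured cells and plot the percentage with disconnected parts against density, allowing for boundary wrapping. Make sure single cells remain realistically motile, retuning if required. Cover a plausible spread of propulsion and adhesion values, as the problem's extent is uncertain.

Should the increase and the fragments disappear together, withdraw that explanation. Should the increase hold, delete terms one by one to identify its origin.

Also demand that persistence rises as in your movies. Using equilibrated tracks and unit directions e, fit ⟨e(t)·e(t+τ)⟩ at positive lags to φ·exp(−τ/τp), and compare τp across densities.

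If intact cells fail, look to your images. Pseudopods that pull and adhere at their tips are one candidate, although support is qualitative and narrow.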